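Antibody staining is meant to tell us how much alpha-synuclein remains in nerve terminals. Where the protein is aggregating, however, an antibody that binds beside the aggregate's core can make terminals look empty while another still finds protein there. Packing possibly hides the first antibody's site.

You may also have seen a soluble, histidine-tagged protein slip through a nickel column when fused to a positively charged peptide. One possible explanation is that the resin cannot reach the tag. Both methods need an exposed handle, which brings me to your project.

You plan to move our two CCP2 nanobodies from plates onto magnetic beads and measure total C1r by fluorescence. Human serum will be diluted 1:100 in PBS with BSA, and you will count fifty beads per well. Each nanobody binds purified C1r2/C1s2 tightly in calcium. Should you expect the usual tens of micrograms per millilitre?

Your evidence comes from a simpler assembly than the one you will measure, and extra subunits can shut out even a tight binder. In serum, C1q joins that tetramer to form C1. CCP2 is your handle, and C1 may do to it what aggregation possibly does to synuclein. I suspect you will read far too low, and blame the bead coupling.

On plates, such nanobodies can miss serum C1r at this dilution, probably because C1 hides their epitopes. Beads need their own test. Fortunately, this assembly depends on calcium, so prepare a second diluent with 5 mM EDTA and no added calcium. Run one serum and purified C1r in both diluents. If serum alone brightens, use EDTA for all samples and standards, and check that further dilutions give matching corrected concentrations.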